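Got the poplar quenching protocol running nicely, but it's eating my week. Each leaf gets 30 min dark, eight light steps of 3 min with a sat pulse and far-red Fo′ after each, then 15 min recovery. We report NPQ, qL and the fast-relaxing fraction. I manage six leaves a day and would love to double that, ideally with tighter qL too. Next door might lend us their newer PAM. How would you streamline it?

Dark-adapt the next leaf with a spare clip or foil while the current one runs, staggering them so each gets 30 minutes. That alone cuts instrument time from 69 to 39 minutes. Dropping to six light steps makes it 33, so twelve leaves take about seven hours with changeovers.

Keep the 3-minute steps, the top irradiance and the 15-minute recovery, since shorter steps move qL further from steady state and the recovery time defines your fast-relaxing fraction. Remove two steps where the curve changes least, and compare both versions on four or five matched leaf pairs, because a smaller light dose can alter NPQ and its relaxation. If they differ, or you're midway through an experiment, keep all eight and settle for ten or eleven leaves.

For tighter qL, concentrate on Fo′. Check that the signal reaches a minimum under far-red, usually within 5 to 10 seconds, and average over that minimum if possible. Also try calculating Fo′ as Fo/(Fv/Fm + Fo/Fm′) from your existing data, though only as a check, since it assumes equal quenching in open and closed centres, which may not hold. If qL tightens, measured Fo′ is probably your noise source. Otherwise, match leaf age and time of day more closely.

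Borrow the PAM if you can run both at once, which gets you past twelve with the protocol unchanged. Match actinic colour and irradiance at the leaf, and split every treatment across both instruments. On some units, built-in far-red slightly brightens the measuring light, inflating Fo′ and qL. Toggle it on an inert fluorescent standard with each PAM and, if the signal rises, divide that instrument's Fo′ by the on/off ratio.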